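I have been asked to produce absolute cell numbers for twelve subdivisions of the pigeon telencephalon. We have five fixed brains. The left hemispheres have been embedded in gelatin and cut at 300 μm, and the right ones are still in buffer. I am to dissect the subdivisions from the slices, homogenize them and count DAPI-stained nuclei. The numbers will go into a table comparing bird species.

Before adding up twelve counts, I need to know how much tissue survives the trip to the homogenizer. Slicing and finely dissecting mouse cortex can cost a quarter or more of the nuclei, even with no washes and no visible scraps. Repeat aliquots would never reveal that, since they sample only what arrived.

The right hemispheres must therefore stay unsliced. I will dissect each right telencephalon whole, matching the left side's outer boundaries and treatment of fiber tracts, and count it. On the left, I will pool pieces by subdivision, homogenize in a known volume and sample straight from the homogenizer.

For each bird, F = intact total / sum of the twelve counts. I will multiply its subdivisions by its own F before averaging, check that the birds give similar factors, and report raw counts and factors too.

The rough mouse factor of 1.4 cannot be borrowed for a larger brain cut at another thickness. Even my own factors assume symmetric hemispheres and equal proportional loss across subdivisions and cell types, so the table will say that.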